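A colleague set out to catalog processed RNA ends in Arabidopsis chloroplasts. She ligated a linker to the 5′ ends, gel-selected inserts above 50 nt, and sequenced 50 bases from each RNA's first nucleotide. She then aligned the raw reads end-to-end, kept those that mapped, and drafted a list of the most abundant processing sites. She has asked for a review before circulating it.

Search the raw reads for 3′ adapter first. Despite gel selection, around half can contain it, and her alignment would reject most of those. She should clip the adapter without touching 5′ ends, realign, and shorten remaining failures base by base until their prefixes match exactly. Shuffled reads, searched against all three plant genomes, will show how short is too short.

She should then list sites separately for full-length reads, short inserts followed by adapter, and other recovered prefixes. Sites yielding mainly short fragments may be missing from her draft altogether.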